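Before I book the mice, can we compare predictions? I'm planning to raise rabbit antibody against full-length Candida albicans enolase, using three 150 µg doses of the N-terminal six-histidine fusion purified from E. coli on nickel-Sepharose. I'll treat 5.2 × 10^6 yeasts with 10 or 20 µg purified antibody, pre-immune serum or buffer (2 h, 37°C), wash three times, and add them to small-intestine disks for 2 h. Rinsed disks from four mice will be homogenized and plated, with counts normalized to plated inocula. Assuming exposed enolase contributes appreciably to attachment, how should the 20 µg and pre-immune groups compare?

The prediction depends first on whether antibody raised against the bacterial fusion will coat native enolase on yeast. Some antibodies may recognize the histidine tag or E. coli contaminants, but full-length enolase offers many epitopes and does not depend on glycosylation for its structure. Twenty micrograms of IgG is roughly 8 × 10^13 molecules, or 15 million per yeast. Even if only 1% recognized exposed enolase, that would supply about 150,000 per cell. Bivalently bound antibody should largely survive three washes. Fresh enolase appearing during the tissue incubation could weaken the block, but is unlikely to erase it.

A second concern is agglutination, because a clump yields one colony and could imitate reduced attachment. To create a twofold reduction by counting alone, recovered clumps would need to contain about twice as many cells as those in the plated inoculum. Plating each suspension after treatment and washing accounts for much of the clumping, as well as any losses, and homogenization tends to disperse aggregates further. A large false reduction is therefore unlikely.

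Finally, serum at 37°C can induce germ tubes, which could make the pre-immune control unusually adhesive. Strong induction usually involves serum at percent levels. Matching 20 µg of IgG takes only about 2 µL of serum, and matching total protein takes less still, so the effect should be small in a volume near a millilitre. The buffer group and a brief microscopic look at the inocula would reveal it.

The 20 µg group should therefore give clearly fewer adherent colony-forming units per unit of inoculum than the pre-immune group, which should lie near buffer. The 10 µg group will probably fall between them, unless it already saturates the accessible enolase. Inhibition should be partial, because other adhesins, including the Als proteins, remain available.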